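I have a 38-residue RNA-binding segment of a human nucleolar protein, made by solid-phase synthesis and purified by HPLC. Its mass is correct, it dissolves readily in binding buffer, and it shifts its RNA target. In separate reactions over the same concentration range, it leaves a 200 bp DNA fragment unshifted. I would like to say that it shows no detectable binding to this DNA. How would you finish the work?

The usual approach is to titrate against fixed DNA and read the gel at face value, which can mislead when an RNA-binding protein brings RNA along from its bacterial host. That RNA can outlast even SDS gel purification and conceal DNA binding. Your peptide, however, was assembled chemically and has never been inside a cell. There is no host RNA to remove, so the ordinary reading holds and RNase pretreatment would add nothing.

Finish with a standard gel shift.

1. Confirm the peptide concentration and prepare a fresh twofold dilution series, going as high as solubility comfortably allows.
2. Hold the DNA constant at an amount that gives a clear free band, and include a lane without peptide.
3. Run the RNA target in separate tubes of the same buffer to show that this batch is active.
4. Repeat independently, watching for loss of free DNA as well as new bands.

If the free band stays unchanged, make your statement, giving the fragment, buffer and highest concentration. Restrict it to this segment, because the complete protein could behave differently.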